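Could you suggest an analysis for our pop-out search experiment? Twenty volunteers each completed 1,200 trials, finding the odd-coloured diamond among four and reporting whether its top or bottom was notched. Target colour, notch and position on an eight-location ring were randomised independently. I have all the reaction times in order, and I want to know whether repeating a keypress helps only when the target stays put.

Response priming can look entirely position-specific one trial back yet appear elsewhere from older trials, so consecutive pairs cannot settle this. Code response repetition at lags one to eight before exclusions. Fit all lags together in a mixed regression, including colour repetition, position repetition and response-by-position interactions. Test the different-position benefit at lag one, across prespecified older lags, and for a difference between them. Then compare decaying-history models with no transfer, complete transfer and distance-graded transfer by AIC. Evidence for delayed transfer is thin, so estimate its size yourself.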